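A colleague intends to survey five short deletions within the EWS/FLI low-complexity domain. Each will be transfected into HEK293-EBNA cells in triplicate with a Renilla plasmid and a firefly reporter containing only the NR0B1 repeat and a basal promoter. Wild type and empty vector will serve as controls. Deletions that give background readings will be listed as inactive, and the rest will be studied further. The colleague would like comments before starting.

Add the native NR0B1 promoter to the first round, alongside the isolated repeat. Clone about 1.6 kb, spanning the microsatellite and transcription start site, into a promoterless firefly vector. In these cells the tyrosine mutant DAF gives wild-type output from that promoter despite appearing nearly dead on the repeat. The deletions may or may not follow suit, but the present plan would discard any that did, however tight the triplicates.

The controls also need extending. Build both reporters without the repeat to establish whether induction depends on it, add a deletion of the whole EWS domain, and confirm comparable protein levels.

For each reporter, obtain F by dividing firefly/Renilla by the empty-vector value. I suggest scoring (F_mutant − 1)/(F_wild-type − 1) and taking the inactive range from variation in the whole-domain deletion. Do not average the two scores.

Describe a strong native result only as reporter activity, because DAF still misses many endogenous targets and fails to restore colony formation in A673 cells. The survey should proceed once both reporters are ready, carrying forward deletions that activate either.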